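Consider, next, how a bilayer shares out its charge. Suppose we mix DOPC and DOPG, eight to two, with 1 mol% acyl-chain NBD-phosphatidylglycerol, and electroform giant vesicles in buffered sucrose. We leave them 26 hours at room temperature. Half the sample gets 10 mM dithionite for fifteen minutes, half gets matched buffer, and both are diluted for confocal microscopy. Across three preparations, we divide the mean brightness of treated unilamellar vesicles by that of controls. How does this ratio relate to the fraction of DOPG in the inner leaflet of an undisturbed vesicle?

Let's start with what stays bright. Dithionite destroys the NBD it can reach, so if it reaches only the outer leaflet, our background-corrected ratio is the fraction of probe inside. Is there enough reagent? With roughly 10 to 100 µM lipid, we have at most about 1 µM dye against 10 mM dithionite. Even allowing for dissolved oxygen, about 0.25 mM, and repulsion by the charged surface, fresh reagent should finish the outside within minutes.

Now we set that against access to the inner dye. Dithionite crosses intact bilayers slowly, and a 10 µm vesicle has a hundred times more volume per unit area than a 100 nm liposome, so its interior concentration builds very slowly. Phospholipid flip-flop generally takes hours or longer. Even with a rough half-time of five hours, we would lose only a few percent of the inner signal in fifteen minutes. The 26-hour wait is a hundred times longer, and gives any asymmetry from electroformation time to relax.

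Could the probe create its own asymmetry, or misreport DOPG? At 1 mol%, it adds only one charge for every twenty already present, too little to shift much. It also shares DOPG's headgroup and charge, so it feels the same electrical forces. Its tail does alter packing, but a tail-driven leaflet preference needs something like strong curvature, and a 4 nm bilayer on a 10 µm sphere is effectively flat. Its flipping rate could differ somewhat, which matters most if we are timing the relaxation.

So we can read the ratio directly as an approximate inner-leaflet fraction of DOPG, with one minus the ratio outside. After 26 hours we expect about 0.5, meaning roughly 20 mol% DOPG in each leaflet. That describes the aged vesicles, which need not match freshly formed ones.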